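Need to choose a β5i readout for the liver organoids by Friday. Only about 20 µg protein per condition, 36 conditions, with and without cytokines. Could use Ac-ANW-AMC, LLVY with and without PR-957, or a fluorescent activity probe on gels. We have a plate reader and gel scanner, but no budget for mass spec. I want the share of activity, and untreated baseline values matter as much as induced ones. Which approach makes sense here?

I'd use the fluorescent activity probe on gels, provided it resolves β5i from β5. Both bands come from the same lane, so you get the share with little protein, and a low baseline is measured directly. LLVY with and without PR-957 makes that baseline a small difference between large numbers, where slight β5 inhibition can masquerade as β5i. A minimal dose can instead undercount β5i, because liver contains β1-β2-β5i intermediate proteasomes, which can need more PR-957 than immunoproteasomes. Ac-ANW-AMC alone gives you no denominator.

Before Friday, run a pilot on spare untreated and induced organoids:

1. Remove the matrix with cold washes or recovery solution, since it inflates protein readings. Lyse by freeze-thaw in 50 mM Tris pH 7.5, 5 mM MgCl2, 250 mM sucrose, 1 mM DTT and 2 mM ATP, without protease inhibitors.
2. Label 5 to 10 µg for an hour at 37 °C, starting at 0.5 to 1 µM probe. Check that doubling the probe leaves the band ratio unchanged.
3. Run a long 12.5 to 15% gel and scan it wet, below saturation. Human β5 and β5i often overlap with broad probes such as MV151, so choose one with demonstrated separation that suits your scanner.
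4. Assign the bands by pretreating with about 100 nM PR-957, and with 5 µM epoxomicin for background. If the β5i band only partly fades, titrate toward 1 µM before calling the remainder β5. A PBMC lysate makes a good β5i marker.
5. Dilute the induced sample to check that the response stays linear down to your untreated signal.

Report β5i divided by β5i plus β5 as the share of active chymotrypsin-like sites, which is not identical to the share of substrate turnover. For the full set, keep cytokine pairs on the same gel and include a pooled reference on each.

If the bands won't separate or the baseline is too faint, use Ac-ANW-AMC alongside the β5 substrate Ac-WLA-AMC, at 1 to 2 µg per well in 384-well plates. Subtract epoxomicin backgrounds and calibrate both against purified immunoproteasome and constitutive proteasome, because their raw rates aren't comparable.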